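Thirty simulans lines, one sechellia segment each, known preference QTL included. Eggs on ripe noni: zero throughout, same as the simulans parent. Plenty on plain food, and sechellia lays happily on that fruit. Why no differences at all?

Your assay is probably at its floor. Ripe noni is so repellent and toxic to simulans that a line could be shifted well towards sechellia and still lay nothing. Acceptance involves several loci for smell, taste and tolerance, and each line has only one segment. Your controls show that fecundity and the fruit are fine.

- Find a gentler dose. Mix noni pulp into plain food at about 0, 1, 3, 10 and 30%, test both parents, and choose the level where simulans lays around a quarter of its eggs on the noni side. Freeze one batch of pulp, since fruit varies.
- Retest with a choice against plain food, starting with the known QTL line. Use about ten ventilated chambers per line, each with ten mated females overnight, and analyse the proportion of eggs on noni with chamber as the replicate.
- Count dead or knocked down females and total eggs. If laying stops on both sides, the fumes are too strong, so dilute further. Octanoic and hexanoic acids tested separately can help distinguish tolerance from preference.

If the QTL line still matches simulans across doses, confirm by genotyping that the segment is present and homozygous, as the sechellia allele may be recessive. After that, combine segments or map in a backcross to sechellia to find alleles that only work together.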